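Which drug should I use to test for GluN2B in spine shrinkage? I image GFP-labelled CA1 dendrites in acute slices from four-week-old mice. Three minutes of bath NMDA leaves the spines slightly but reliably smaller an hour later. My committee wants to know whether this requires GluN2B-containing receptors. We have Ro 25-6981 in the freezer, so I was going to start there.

Block the GluN2B glutamate site with a competitive antagonist, such as 2 µM conantokin-G. Add it 40 minutes before recording and keep it in the bath until your last image.

The site matters because this shrinkage is triggered by agonist binding and needs the GluN2B cytoplasmic tail, but proceeds without ion flow. Your Ro 25-6981 acts allosterically at the amino-terminal domain and still lets NMDA bind. It can halve the current while spines shrink as usual, so you could wrongly rule out GluN2B.

For both peptide and vehicle slices, collect a 30-minute baseline, give your NMDA pulse and image for an hour. Divide each spine's background-subtracted, brightness-corrected fluorescence by its baseline mean, then compare animal averages at 50–60 minutes. Expect the peptide to remove most of the shrinkage. If it doesn't, check that your batch inhibits isolated NMDA receptor field potentials by roughly two-thirds.

Tell your committee that conantokin-G also inhibits mixed GluN2A/GluN2B receptors and that its selectivity is incompletely characterized. Deleting GluN2B would provide firmer confirmation.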